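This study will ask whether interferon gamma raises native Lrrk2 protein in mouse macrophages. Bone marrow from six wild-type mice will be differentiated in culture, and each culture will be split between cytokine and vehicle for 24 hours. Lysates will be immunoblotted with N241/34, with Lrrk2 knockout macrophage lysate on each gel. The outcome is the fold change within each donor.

The usual design measures wild types against a knockout control, and it fails in spleen flow cytometry with conjugated c41-2, where native Lrrk2 is too scarce to resolve. Our readout, however, is an N241/34 immunoblot, which detects native Lrrk2 in cultured wild-type macrophages. Overexpressing mice are therefore unnecessary.

We will identify the band by its absence from the knockout lane, quantify it within the linear range and normalize to total protein. We will keep the six wild-type donors and compare cytokine with vehicle by a paired test on log-transformed values.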